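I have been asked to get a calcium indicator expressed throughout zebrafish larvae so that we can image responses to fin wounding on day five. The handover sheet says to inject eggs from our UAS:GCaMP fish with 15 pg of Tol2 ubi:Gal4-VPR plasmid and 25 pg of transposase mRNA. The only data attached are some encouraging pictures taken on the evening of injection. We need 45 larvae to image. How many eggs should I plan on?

What stands out is Gal4-VPR under a ubiquitous promoter, with transposase in the needle. That gives broad, lasting expression, and at 15 pg I should expect virtually every fish to die by imaging day. The evening pictures cannot reassure me, since Gal4-VPR and the much better tolerated QF-VPR light up reporters similarly at first. Both contain VPR, so Gal4's DNA-binding domain is the likely culprit, although the mechanism is unknown.

Collecting more eggs will not help, because the odd survivor would probably make very little driver. Nor can I count on KalTA4, which has a gentler activation domain but still binds DNA through Gal4.

First, I will switch to QF-VPR and obtain a QUAS version of the indicator. The original QF's toxicity came largely from a middle domain that this fusion lacks. If we must keep our UAS fish, I will test much lower doses or a skin-specific or heat-shock promoter, without assuming that any ubiquitous dose is safe. Driver mRNA would suit only an early readout.

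Second, I will try 1, 3, 7.5 and 15 pg, each in about 100 embryos across three clutches, and record normal, deformed and dead larvae through day five. Transposase stays in, since omitting it can hide the toxicity. The ranking of these drivers rests mainly on one laboratory's work, so I need our own thresholds.

Third, I will include transposase alone and a frameshifted driver with transposase. If both groups stay well, I can attribute losses to the expressed protein.

Fourth, I will divide 45 by the fraction of injected eggs that become healthy, indicator-positive larvae. A fraction of 0.3 would mean 150 eggs, or 180 with a margin. A fraction near zero means redesigning.

Finally, I will check that survivors are bright enough to show a wound response. Any later stable line should use an inducible or tissue-specific driver, and I will repeat those checks in its offspring.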